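Dear student,

Read hastily, a correct Southern blot and correct sequence prove that a mouse gene has been replaced. But a large duplication can preserve a normal copy beside the mutant one. Both tests see only the immediate neighbourhood, and in heterozygotes normal sequence is expected anyway. Tests that share a limitation add little to each other.

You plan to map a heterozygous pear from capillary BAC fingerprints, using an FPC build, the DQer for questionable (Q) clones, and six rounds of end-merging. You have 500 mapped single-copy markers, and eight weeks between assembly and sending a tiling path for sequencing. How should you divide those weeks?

Your timetable depends on joins that only one kind of evidence has examined, and examining it again tends to repeat its errors. DQing and stricter rebuilding both see only shared bands, much as the mouse tests see only local structure. In grapevine, chimeras can arise in the stringent initial build and mostly survive 1e-60. I suspect pear could behave similarly, so weeks spent on weak merges might leave your path jumping between chromosomes.

Spend the first day ranking contigs by their remaining Q fraction, since about 20% or more is a warning even after DQing. Reports are mixed, so give two weeks to comparing high-Q contigs with random low-Q ones and late merges, testing markers on several clones from each part. Use the next four wherever chimeras prove commonest. Keep the last two for splitting contigs with at least two clones on each of two chromosomes, and rechecking the pieces.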